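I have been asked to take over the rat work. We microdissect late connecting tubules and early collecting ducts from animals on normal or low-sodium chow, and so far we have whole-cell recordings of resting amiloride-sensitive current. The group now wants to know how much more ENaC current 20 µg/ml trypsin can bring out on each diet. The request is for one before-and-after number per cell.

A quick before-and-after ratio would credit trypsin with any rise the cell was going to show anyway. In mice, these segments run up spontaneously. If I waited for the trace to settle, I could also miss real activation, because the response usually peaks within 3–5 minutes and then sinks, probably as channels are degraded. Giving sluggish cells extra time would just collect more drift.

I need one reading time and controls that share it. The mouse timings come from a single laboratory and have not been tested against plateau readings, so I will first locate the peak in rat pilots. If it falls elsewhere, I will move the reading for all groups before collecting data.

My provisional procedure is this:

1. I put 2 µg/ml soybean trypsin inhibitor in all trypsin-free bath solutions, so stray enzyme cannot activate channels early.
2. I remove and restore 4 µM amiloride every two minutes throughout, after confirming complete washout. Each cycle's ΔI is the current just before reapplication minus the blocked current.
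3. I record two baseline cycles, keeping the second, at −1 minute, as my reference.
4. At zero, I introduce trypsin in both solutions. I read at +3 minutes and continue cycling past five.
5. I give separate cells a mock exchange on that schedule, for each diet and segment.
6. I calculate R = ΔI(+3)/ΔI(−1) for every cell, then subtract the matching mock mean from each treated cell's R.

Overlaying the time courses should reveal whether there is a fast rise distinct from the slow drift. I will list absolute currents as well, since normal chow may give small baselines and noisy ratios. The number I hand back will be labeled trypsin-activatable current, because it does not tell me what fraction of channels was incompletely cleaved.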